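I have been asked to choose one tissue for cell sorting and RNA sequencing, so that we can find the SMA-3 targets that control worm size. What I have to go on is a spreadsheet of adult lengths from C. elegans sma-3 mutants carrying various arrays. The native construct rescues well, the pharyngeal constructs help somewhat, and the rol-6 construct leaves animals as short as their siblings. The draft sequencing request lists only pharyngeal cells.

A collagen promoter such as rol-6 or dpy-7 can work in the hypodermis and still give no Smad rescue by itself. Sequencing only pharynx could therefore miss a contributing tissue. Before choosing, I will make elt-3::sma-3 lines and compare the pharyngeal constructs with and without the rol-6 plasmid, scoring length gain over non-transgenic siblings. If elt-3 rescues even partly, or the mixture beats pharynx alone, hypodermis goes on the request. Experience with these promoters differs among labs, so I will remeasure rol-6 alongside elt-3 to check.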